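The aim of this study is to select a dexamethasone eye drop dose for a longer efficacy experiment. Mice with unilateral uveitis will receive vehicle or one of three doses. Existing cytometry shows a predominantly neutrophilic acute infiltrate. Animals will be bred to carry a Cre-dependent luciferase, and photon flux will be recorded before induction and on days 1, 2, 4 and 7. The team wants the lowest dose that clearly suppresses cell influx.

The dose comparison will use LysM-Cre reporters, qualified beforehand by their contrast in living animals. S100A8-Cre will not be used despite its nominal neutrophil specificity, because it may fail to separate a diseased eye from a healthy one. Without that separation under vehicle, effective and ineffective doses would look alike.

As the grounds for this choice are limited, dosing will begin only after an untreated pilot shows contrast above baseline and sham levels, with kinetics consistent with cytometry.

Contrast is defined as D = (induced eye flux − fellow eye flux) / head fur flux, with all terms taken from one session and averaged over three or four exposures. Uncorrected change from baseline will not be an endpoint, since the large, fluctuating tissue background could imitate or conceal a drug effect.

Each mouse will contribute its area under the curve of D through day 7. We will advance the lowest dose that reduces this area relative to vehicle, provided optical coherence tomography agrees. Reductions will be described as relative myeloid signal, which is uncalibrated to cell number and includes periocular inflammation. Claims about neutrophils will require cytometry.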